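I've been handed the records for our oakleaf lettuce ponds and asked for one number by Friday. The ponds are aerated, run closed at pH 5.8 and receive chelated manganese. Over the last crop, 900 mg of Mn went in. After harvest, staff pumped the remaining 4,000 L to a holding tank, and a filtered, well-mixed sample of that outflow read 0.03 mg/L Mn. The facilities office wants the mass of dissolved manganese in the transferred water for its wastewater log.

My first thought is to multiply concentration by volume. Is there any reason that would fail for manganese?

Solution readings cause trouble when I credit the crop with all the Mn that disappeared. The portion that isn't in the plants can be nothing or more than half, even in chelated, well-controlled ponds like ours. For an uptake figure, I would need dry weights and tissue concentrations, including measured roots. Without them I could give only an upper limit, with no standard deduction.

But facilities is asking what was still dissolved in the outflow, and that is exactly what was sampled. Wherever the rest went, it doesn't enter this calculation. The filtered sample suits a request for dissolved metal, and it represents the water whose volume was recorded.

So I'll go ahead: 0.03 mg/L × 4,000 L = 120 mg. I'll enter about 0.12 g of dissolved Mn transferred, along with the volume, concentration and sampling date. I have no reason to send any lettuce to the lab.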